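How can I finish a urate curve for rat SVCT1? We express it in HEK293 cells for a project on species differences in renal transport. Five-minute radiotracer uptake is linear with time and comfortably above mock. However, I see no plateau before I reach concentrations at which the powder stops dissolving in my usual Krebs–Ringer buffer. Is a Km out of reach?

The usual response is to settle for the neutral range, dismissing alkaline buffer because dianion formation and cell stress supposedly cost over half the activity. That reasoning fails for human and mouse SVCT1, whose five-minute urate uptake is about the same at pH 10 as at pH 7.4. The evidence is limited and does not establish this for rat, but it makes pH 10 well worth testing.

Make a pH 10 Krebs–Ringer with 20 mM CAPS, and match its sodium to your normal buffer. Assay 10 µM urate in each. Work out clearance by dividing cell counts per milligram per minute by medium counts per microlitre, then remove each buffer's mock background.

Look for intact cells and a ratio close to one, with a usefully tight confidence interval. If you get both, take the alkaline series to 1.5 mM and fit v = Vmax × S/(Km + S), where v is clearance times S. If you do not, publish neutral clearance instead.

State that any constants apply at pH 10, and be cautious about a Km near your top concentration.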